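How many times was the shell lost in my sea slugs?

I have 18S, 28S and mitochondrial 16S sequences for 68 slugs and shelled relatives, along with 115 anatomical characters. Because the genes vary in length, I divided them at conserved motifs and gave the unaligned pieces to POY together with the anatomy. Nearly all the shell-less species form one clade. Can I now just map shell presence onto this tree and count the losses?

Counting now could give you too few losses. Slug-like bodies can evolve convergently, and if your anatomical characters unite them, POY can rearrange the alignment to accommodate that grouping. Molecular evidence for separate origins gets hidden, even when all costs are equal. Rebuild the tree first, above all restricting which bases can move.

Start with secondary-structure templates, aligning within groups and then between them. Use Mfold or RNAalifold for doubtful regions, and look for substitutions that preserve stem pairing. Whatever aligns securely across all taxa goes in as prealigned, with gaps retained as a fifth state and equal costs.

Only variable loops, expanding stems and slipped pairings stay unaligned, each in a separate fragment. A variable stem tip belongs with its terminal loop. Alternative structures and insertions in different helices belong apart. Give each gained or lost helix one presence/absence character, and drop the bases of novel helices that have no equivalent elsewhere.

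Next, search all partitions with anatomy weighted one. If you explore other sequence costs, apply them only to the unaligned fragments. Set the anatomical weight to (molecular tree length under the new costs) / (molecular tree length under equal costs), and take the scheme with the lowest (combined length − summed separate lengths) / combined length. Give Bremer values, because resampling here draws whole fragments rather than sites. Neither measure reflects alignment uncertainty.

Now count losses on this tree and on trees from fixed sites alone, all sequences alone and anatomy alone. Compare your unconstrained run, without favoring it for being shorter, and substitute another anatomical matrix if possible. Doubt any count that depends on strong molecular clades disappearing while the implied alignment changes.

These checks matter because the procedure has only slight evidence of greater stability and no demonstration of accuracy. Anatomy still affects the free regions, and folding errors stay locked in.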